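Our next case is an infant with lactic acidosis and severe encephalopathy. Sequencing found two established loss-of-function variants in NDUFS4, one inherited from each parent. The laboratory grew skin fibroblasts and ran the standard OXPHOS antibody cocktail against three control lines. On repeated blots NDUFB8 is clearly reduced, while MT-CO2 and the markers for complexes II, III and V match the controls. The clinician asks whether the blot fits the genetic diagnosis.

You may remember that this pattern needs care when the suspected fault lies in the mitoribosome. That machine supplies subunits to complexes I, III, IV and V, so several complexes are at risk together, and MT-CO2 can keep its usual intensity even though complex IV is deficient. In such a patient, you would want COX4 and enzyme activity before describing the defect as isolated.

Now look at our gene. NDUFS4 encodes a subunit of complex I itself. It is made on cytosolic ribosomes, imported and built into that enzyme, and it is no part of the mitochondrial translation machinery. We have no ribosomal defect here to make us distrust the MT-CO2 band.

So read the blot in the ordinary way. Check that the exposure is unsaturated, normalize for loading and compare each marker with the controls. Losing NDUFS4 destabilizes complex I, which accounts for the weak NDUFB8, and the other markers are preserved as expected. Tell the clinician that the result is consistent with isolated complex I deficiency and supports the diagnosis.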